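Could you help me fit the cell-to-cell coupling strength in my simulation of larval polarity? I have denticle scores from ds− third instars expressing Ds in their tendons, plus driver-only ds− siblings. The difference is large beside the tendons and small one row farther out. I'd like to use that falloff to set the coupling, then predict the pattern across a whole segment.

A direct fit could build in relay that doesn't exist, because outer rows can shift even when Ds has no Fat to bind. Before fitting, score background-matched ft− larvae carrying your driver, with and without the same construct. They need that separate baseline because the two mutants start with different patterns. For each row, calculate (ds− expressing − ds− driver-only) − (ft− expressing − ft− driver-only), which assumes similar nonspecific effects in both. Fit these values with their uncertainty across larvae. Unless the outer rows turn toward the source by more than the control's do, keep zero onward coupling among your candidate models.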